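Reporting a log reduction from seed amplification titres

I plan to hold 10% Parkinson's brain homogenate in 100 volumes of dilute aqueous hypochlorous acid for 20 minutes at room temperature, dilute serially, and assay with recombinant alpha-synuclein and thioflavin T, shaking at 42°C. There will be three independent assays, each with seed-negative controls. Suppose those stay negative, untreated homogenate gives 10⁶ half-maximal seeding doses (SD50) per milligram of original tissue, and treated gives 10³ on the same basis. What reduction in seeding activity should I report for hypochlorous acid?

Let's start with the arithmetic, then see whether anything besides the acid could produce it. Both titres refer to original tissue, so the hundredfold dilution is already accounted for, and going from 10⁶ to 10³ is a thousandfold drop.

First we have the water and the tube. Dilution and standing could change aggregate clumping or let seeds stick to plastic. But to explain this result, they would have to remove 99.9% of the activity in 20 minutes. Synuclein seeds are stable aggregates, the mixture still contains about 1 mg of tissue per millilitre to compete for surfaces, and the untreated sample also passes through aqueous dilutions in plastic. We might lose a little, but nothing approaching three logs. A matched mock incubation would tidy up the comparison without being likely to change it.

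Next, what else does hypochlorous acid do? Carried into a well, it could oxidise the substrate's methionines or bleach thioflavin T, and seed-negative controls wouldn't reveal that. So we follow it down the series. With roughly 2 µL per well, the least diluted treated sample would hold about 2,000 SD50 if the seeds were unharmed. A further hundredfold dilution would still hold about 20, with negligible oxidant, and those wells would light up. Interference would therefore give negative concentrated wells followed by positive dilute ones, whereas a titre of 10³ means the dilute wells are negative. Unquenched acid can also keep acting on seeds, but prompt dilution adds little to the exposure.

We should report a 3 log₁₀ reduction in seeding activity, equivalent to 1,000-fold or 99.9%, after 20 minutes at room temperature. We'd state the available chlorine concentration, pH and 100:1 ratio, give the spread across the three assays, and note that 10³ SD50 per milligram remained detectable.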